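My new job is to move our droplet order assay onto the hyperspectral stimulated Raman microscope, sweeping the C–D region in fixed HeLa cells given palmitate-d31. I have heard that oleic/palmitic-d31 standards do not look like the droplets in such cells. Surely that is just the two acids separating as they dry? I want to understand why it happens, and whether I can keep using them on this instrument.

Most people would first adjust the proportions, but no ratio reproduces those ordered droplets, even though the spectra change. Separation is only my guess; free acids could also pack unlike esterified chains, which better mixing wouldn't cure.

The phospholipid pair DOPC/DPPC-d62 at 0–8 spans nearly the full cellular range, with loaded droplets near pure DPPC-d62. I'll overlay my extreme treatments on both series using this microscope at our imaging temperature. Given a good match, I'll calibrate with the phospholipids and mark anything beyond them out of range.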